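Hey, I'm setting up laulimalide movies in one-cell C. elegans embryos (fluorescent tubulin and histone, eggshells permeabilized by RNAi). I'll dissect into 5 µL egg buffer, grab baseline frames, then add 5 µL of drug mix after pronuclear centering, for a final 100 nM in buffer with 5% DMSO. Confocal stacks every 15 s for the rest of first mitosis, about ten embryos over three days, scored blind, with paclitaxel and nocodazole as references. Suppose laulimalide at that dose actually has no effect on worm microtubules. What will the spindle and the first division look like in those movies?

If laulimalide does nothing, you're watching the response to buffer and solvent. The 5% DMSO gives me some pause, since it's roughly 0.7 M and can favour tubulin assembly. But it crosses membranes quickly, so the osmotic imbalance should be brief, and you're adding it with the centrosomes already separated and only about ten minutes to go before cleavage. Outright spindle failure seems unlikely in that window. Small changes in timing or aster density are possible, so you'd need a few DMSO-only embryos before assigning anything subtle to the drug.

I'd expect an essentially normal first division. After nuclear envelope breakdown, a bipolar spindle should form along the long axis, with two full asters and a tight metaphase plate. It should shift posteriorly, rock and elongate as the chromosomes separate cleanly. You shouldn't see the fibre loss expected with nocodazole or the abnormally dense, stable arrays expected with paclitaxel. The furrow should then close on roughly the usual schedule, leaving a larger anterior AB cell and a smaller posterior P1.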